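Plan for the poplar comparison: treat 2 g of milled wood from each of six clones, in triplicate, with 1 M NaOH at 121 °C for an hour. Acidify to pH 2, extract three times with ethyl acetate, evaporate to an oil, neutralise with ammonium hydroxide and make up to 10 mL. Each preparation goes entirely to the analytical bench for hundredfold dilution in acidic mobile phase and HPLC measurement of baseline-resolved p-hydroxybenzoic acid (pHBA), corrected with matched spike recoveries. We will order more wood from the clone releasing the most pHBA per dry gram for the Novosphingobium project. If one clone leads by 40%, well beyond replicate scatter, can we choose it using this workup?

All six clones see the same alkali, heat and extraction, so we should look for places where the wood itself could change how the workup behaves. Poplar carries pHBA mainly as esters on lignin, which an hour in 1 M NaOH at 121 °C should cleave readily. Differences in milling or acetyl content are unlikely to matter much with alkali in excess, and moisture is already covered by reporting per dry gram.

At pH 2 we are well below the carboxyl pKa of about 4.5, so three ethyl acetate extractions should recover the acid well. One clone might precipitate more lignin or form a worse emulsion, but matched spikes account for those losses. They cannot tell us whether every native ester was cleaved, though we are choosing on pHBA released, so any that stays bound doesn't undermine the comparison.

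Could every preparation share a fault that the triplicates would hide? The oil may retain acetic acid and ethyl acetate, giving ammonium acetate and perhaps some acetamide when we add ammonia. That would deserve thought if we were feeding these preparations to Novosphingobium, but they go entirely to analysis, and what we are ordering is fresh wood. The pHBA simply becomes its ammonium salt, and hundredfold dilution in acidic mobile phase returns it to the same form as the standard. With the peak baseline resolved, we have little reason to suspect that other phenolics could manufacture a 40% lead.

Yes, we can choose that clone using the workup as written. A recovery-corrected lead of 40%, well beyond replicate scatter, lets us be confident that its wood releases the most pHBA of the six under these conditions.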